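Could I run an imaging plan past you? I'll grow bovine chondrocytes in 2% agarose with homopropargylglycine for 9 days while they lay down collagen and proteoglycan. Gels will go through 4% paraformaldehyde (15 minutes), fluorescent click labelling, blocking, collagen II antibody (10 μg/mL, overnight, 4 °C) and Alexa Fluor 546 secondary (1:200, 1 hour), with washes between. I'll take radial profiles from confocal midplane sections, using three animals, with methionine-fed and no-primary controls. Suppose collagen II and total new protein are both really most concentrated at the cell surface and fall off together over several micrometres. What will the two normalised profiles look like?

Let's follow each probe towards a cell. Over nine days, that cell has packed aggrecan and hyaluronan around its collagen, most tightly near the membrane. Fixation leaves much of this coat in place, and nothing in our protocol digests it.

As a click dye of roughly 1 kDa, we slip through and label new protein throughout. As a 150 kDa antibody, roughly 10 nm across, we cross the agarose easily but then meet glycosaminoglycan chains spaced only a few nanometres apart. We bind the accessible outer collagen and are largely excluded further in. Overnight incubation helps with slow diffusion but does little against exclusion, and the secondary faces the same barrier with only an hour.

Could this be minor? Uniform masking would normalise away, but here masking is strongest exactly where collagen is most abundant, so it changes the shape. Neither control reveals missing staining.

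We should therefore expect the profiles to separate. The click signal will peak at the cell surface and decline, while collagen II will look weak there and peak further out as a ring, falsely suggesting distinct layers. We should digest with hyaluronidase after fixation, lengthen the secondary incubation, and compare with undigested gels. The collagen peak should then move inward.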